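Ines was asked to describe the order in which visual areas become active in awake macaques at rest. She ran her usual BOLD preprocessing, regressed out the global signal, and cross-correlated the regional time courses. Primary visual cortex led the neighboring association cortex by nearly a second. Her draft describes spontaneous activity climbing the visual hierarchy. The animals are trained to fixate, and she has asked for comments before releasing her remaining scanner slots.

The draft's conclusion is premature. A gap this long more likely comes from slower vascular responses in association cortex than from traveling activity or blood. Regressing out the global signal leaves that problem in place, since each network's fluctuations pass through the same local vessels.

Ines should keep her slots and stimulate the areas simultaneously with a wide-field reversing checkerboard, alternating 6 seconds on with 24 off. At each voxel, she should find the shift within ±6 seconds that best matches the activated region's mean. She also needs resting lags against the gray matter mean, taken before global regression and filtered to 0.01–0.1 Hz. After discarding peaks that fail an autocorrelation-adjusted null, she can center both maps, correlate their shared voxels, and test the Fisher-transformed values across runs.

A match would show that the ordering can appear without propagation. Any neural claim should then survive subtracting the regional differences in resting lag. This interpretation rests on limited human evidence that laboratories disagree about, so she must check it in her monkeys.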